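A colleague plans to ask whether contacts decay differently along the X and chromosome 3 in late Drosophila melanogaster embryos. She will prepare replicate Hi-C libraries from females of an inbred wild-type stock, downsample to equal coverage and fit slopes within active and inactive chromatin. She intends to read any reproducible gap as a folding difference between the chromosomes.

The plan is sound. Homolog pairing complicates this comparison in males, where a lone X is measured against paired autosomes. Her embryos are female, so the X and chromosome 3 both have partners, and no pairing control is needed. Downsampling excludes a depth artefact, and fitting by state already allows for the slower decay of active chromatin. She should go ahead, use the same distance window for both chromosomes, such as 50–375 kb, and report any gap beyond replicate variation as a difference in folding.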